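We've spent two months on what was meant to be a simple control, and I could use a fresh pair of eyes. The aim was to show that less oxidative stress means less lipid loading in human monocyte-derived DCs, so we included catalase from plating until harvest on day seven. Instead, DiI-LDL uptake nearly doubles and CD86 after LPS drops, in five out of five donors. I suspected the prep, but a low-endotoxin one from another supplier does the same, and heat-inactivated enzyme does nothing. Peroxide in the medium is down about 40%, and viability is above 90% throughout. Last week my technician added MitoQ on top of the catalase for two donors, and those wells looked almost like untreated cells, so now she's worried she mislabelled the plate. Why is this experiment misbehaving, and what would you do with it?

My best bet is that the effect is real, and that a week of catalase leaves your cells more oxidised inside. Catalase removes extracellular peroxide, and differentiating DCs can respond with higher intracellular oxidants, which raise LDL uptake and lower CD86. They probably increase their own production, though the source is uncertain. That would predict the MitoQ rescue, so your technician probably labelled correctly, though two donors only make it a lead.

Alternatively, removing peroxide may divert differentiation towards macrophage-like cells, with MitoQ acting through its effects on respiration.

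I'd do the following:

1. Repeat with coded plates in three to five donors, comparing untreated, catalase, MitoQ and both. Keep your MitoQ dose and add matched decyl-TPP, with and without catalase. Equal rescue by this carrier control would argue against an antioxidant mechanism. Also try the NADPH oxidase inhibitor DPI, titrating down from 10 µM for viability, since it inhibits mitochondrial enzymes too.
2. Measure medium peroxide, CellROX (a general oxidant probe), MitoSOX and either peroxiredoxin-3 oxidation or GSH/GSSG on days one, three and seven, alongside NQO1 and GCLM expression for weakened defences. Rising intracellular oxidation that MitoQ or DPI prevents would support my bet.
3. Stain for CD14, CD1a, CD209 and CD163. A macrophage-like shift without oxidation favours the alternative.
4. Compare continuous catalase with the final 24 hours only, washing before adding DiI-LDL, to separate adaptation from acute effects.
5. LDL uptake may itself sustain the oxidants, so block LRP1 or the LDL receptor and remeasure. Titrate antibodies in both arms, as high doses can lower CD86 in controls.

For your original control, try MitoQ alone or a short N-acetylcysteine treatment, verified intracellularly. Your hypothesis may survive intact, and the catalase result could be the more interesting finding.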